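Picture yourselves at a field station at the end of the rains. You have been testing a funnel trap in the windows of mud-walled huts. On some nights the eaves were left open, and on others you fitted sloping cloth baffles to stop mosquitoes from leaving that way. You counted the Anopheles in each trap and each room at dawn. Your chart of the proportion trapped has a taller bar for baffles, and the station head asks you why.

Most of you will answer that the cloth steered escaping mosquitoes into the funnel. Now imagine that I quietly remove half the mosquitoes from the room before you count. Your bar can jump by nearly twenty points, and I never touched the trap. A baffle that discourages entry could do just the same, however well you rotated and however significant the difference.

So draw three new charts, showing trap catch, room catch and their sum per hut-night. Keep any culicines separate. For each, estimate baffled divided by open, with a confidence interval, accounting for hut, sleeper and date. Divide the trap ratio by the room ratio and you have the pooled odds ratio, so you can see which count moved your bar.

Did the trap gain while the sum held or grew? Then you may propose diversion. Did the room lose while the trap gained nothing? Then say exactly that, and offer restricted entry only as a possibility, because you never measured entry.

The field evidence is thin, and laboratories disagree. Baffles may really raise catches at your station, so test it with your own numbers.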